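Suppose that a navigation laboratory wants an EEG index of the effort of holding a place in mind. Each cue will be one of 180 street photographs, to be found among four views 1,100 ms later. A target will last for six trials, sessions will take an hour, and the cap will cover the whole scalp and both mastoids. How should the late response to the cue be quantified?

Begin by asking whether the material resembles that on which the available index was established. When it does not, the same latency may contain another component. If that component has the opposite sign, every statement about "larger" and "smaller" is reversed.

The customary index in repeated search is the late positive component (LPC), which declines with simple shapes. With photographs of objects, its window can instead contain what appears to be a frontocentral negative slow wave. Repetition reduces this wave, so voltage climbs. The evidence is limited and the responsible property of the pictures is unknown, so for streets this is a possibility to check. Should it hold, the laboratory could conclude that familiar places take more effort to remember, when a negativity had merely subsided.

The solution is to identify the wave before testing it. Reference to averaged mastoids, subtract a 200 ms pre-cue baseline, and average all six presentations together. Inspect Fz, Cz and Pz individually, alongside a map of 475–700 ms, since polarity alone depends on the reference. A centroparietal positivity supports an LPC. A sustained frontocentral negativity supports a slow wave, which should be scored as signed mean voltage at Cz. In that case, subtract the first presentation from the mean of the later ones, and report a positive difference as a reduction. Measure the N2 at 200–250 ms and the N400 at 350–450 ms separately from this late score.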